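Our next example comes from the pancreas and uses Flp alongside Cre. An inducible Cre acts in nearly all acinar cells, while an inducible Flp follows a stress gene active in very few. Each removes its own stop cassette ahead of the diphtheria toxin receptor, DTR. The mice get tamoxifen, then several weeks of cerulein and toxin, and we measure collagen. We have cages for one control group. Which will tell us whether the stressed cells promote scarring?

Ask which driver leaves more cells depending on a single stop. Here it is Cre, so keep Cre and DTR, omit Flp, and give those littermates identical tamoxifen, cerulein and toxin. Even rare read-through, multiplied across most of the pancreas, could kill enough cells to scar it. A Flp-plus-DTR control matches your stress-gene knock-in but misses this injury, making helpful ablation look weaker. Do disclose that your choice leaves that knock-in unmatched. The evidence is slim, so also compare toxin with vehicle in induced Cre-plus-DTR mice without cerulein.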